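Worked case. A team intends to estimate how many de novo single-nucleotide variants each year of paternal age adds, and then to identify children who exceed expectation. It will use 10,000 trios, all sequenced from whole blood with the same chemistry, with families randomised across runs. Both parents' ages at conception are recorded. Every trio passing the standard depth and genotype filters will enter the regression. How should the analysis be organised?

Batch effects come to mind first, but uniform chemistry and randomisation keep them from tracking age.

The weaker point is that each count is obtained by subtraction, as whatever the offspring has and the reference samples lack. A gap in a reference is then credited to the offspring, and a few large gaps can distort a model fitted to everyone.

The references here are the parents' blood samples. When a clone bearing a deletion dominates one, inherited variants from that stretch can raise a child's count from about 65 to over a thousand, with parental depth still acceptable. Such points can bend the age estimate and widen the fitted scatter, so that false outliers are reported while real ones are missed.

Because extreme counts often reflect a parent's blood instead of the germline, fit the model twice. Begin with an identity-link negative binomial regression on paternal and maternal age. For N trios, test studentized residuals against a t distribution with N − 3 degrees of freedom at P < 0.05/N, which here is 0.000005. Plot each outlier's calls by genomic position. Where they crowd into one region, look for loss of heterozygosity and occasional alternate reads in the same parent, including at rejected calls. Confirm that masking the region leaves a count appropriate to the parents' ages. Remove these trios, along with any of poor quality, and take both the age effect and the final outlier list from the second fit.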